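It is easy to pass a batch of stem-cell-derived pancreatic progenitors because both identity markers stain well. Such batches can still produce hardly any insulin-making cells, possibly because they are partly patterned as intestine. Only the final yield settles their worth.

In general, evidence of reaching one stage overstates how many cells will clear the next.

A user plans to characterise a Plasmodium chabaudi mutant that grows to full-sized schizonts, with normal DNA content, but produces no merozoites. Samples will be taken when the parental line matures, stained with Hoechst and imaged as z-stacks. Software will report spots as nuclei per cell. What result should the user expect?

The spot count, like those identity markers, certifies an earlier stage than the one being reported, and so can stay high when the later one fails. It shows chromosome segregation, which in Plasmodium occurs within an intact envelope. Counts may thus approach parental values even if the last division fails and chromosome sets remain together in undivided nuclei. Evidence is limited to P. berghei, and is slight there, so treat this as a suspicion to test.

1. Count Giemsa nuclei and Hoechst foci separately from each sample, starting with 100 schizonts per stain.
2. Use identical bins, setting the highest from mature P. chabaudi controls.
3. Confirm that the stains roughly agree in segmented controls. Otherwise, correct the scoring.
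4. Describe many foci with few Giemsa nuclei as consistent with failed final division, and confirm by imaging the envelope.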